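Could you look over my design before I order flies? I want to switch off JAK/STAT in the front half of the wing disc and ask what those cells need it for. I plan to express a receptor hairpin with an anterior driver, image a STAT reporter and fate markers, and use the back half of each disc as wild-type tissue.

Order dominant-negative Domeless as your main inhibitor. The pathway holds down its own ligand, Unpaired, so receptor RNAi releases a surplus that overstimulates the back half and can even induce wing tissue there. That half would no longer behave as wild type. The truncated receptor captures the ligand and avoids this, at the cost of a possibly gentler block.

Raise driver-only larvae alongside, and divide each compartment's reporter signal by that of the same compartment in those controls. If you also run the hairpin, expect a low front and an abnormally high back.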